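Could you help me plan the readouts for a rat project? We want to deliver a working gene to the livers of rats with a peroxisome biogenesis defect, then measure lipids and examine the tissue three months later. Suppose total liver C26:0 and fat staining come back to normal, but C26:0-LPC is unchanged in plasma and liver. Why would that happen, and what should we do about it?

That pattern is established in Pex1-G844D mice given an AAV9 base editor at birth. Through about four months, their plasma and liver C26:0-LPC remain at untreated levels while the liver largely recovers. Whether rats given an added gene behave alike is something your experiment must determine.

The two results are compatible because total C26:0 counts the fatty acid in all its free and esterified forms. The sum can shrink while one component holds steady. Why this component does so is unknown, and two ideas remain untested. It may have different sources and turnover from the rest of the pool. Alternatively, corrected hepatocytes may clear it normally while uncorrected cells retain the excess and feed it into plasma.

I would proceed as follows.

1. Set up treated mutants, vehicle-treated mutants and wild types, all matched for age and food.
2. Collect every readout from each rat. This is the most important part, because C26:0-LPC by itself cannot separate a failed therapy from an unresponsive marker.
3. Measure delivery and transgene expression in liver, which take the place of the corrected allele fraction in an editing experiment.
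4. Assess fat staining, phytanic acid and total liver C26:0. Plasma total C26:0 is a poor substitute, as it falls only modestly in the mice.
5. Measure C26:0-LPC in plasma and liver, and place every result against both control groups.

This comparison will show whether the markers disagree, but it cannot choose between the explanations.

If everything falls together, keep C26:0-LPC as a response marker for your rats. If nothing improves, the comparison is inconclusive, so investigate delivery, expression and timing. If you see the pattern you describe, report the persistent elevation, judge the liver by the other measures, and do not add vector just to bring that one number down.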